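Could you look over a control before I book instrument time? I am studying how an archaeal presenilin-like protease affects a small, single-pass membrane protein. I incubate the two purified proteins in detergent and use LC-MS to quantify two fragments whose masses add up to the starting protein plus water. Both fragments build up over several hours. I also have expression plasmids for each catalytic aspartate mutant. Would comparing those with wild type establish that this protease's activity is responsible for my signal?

Yes, the aspartate mutants are the right controls for this assay.

They become ambiguous when the signal is a protein's level in cells. There, an enzyme may use its aspartates to hold an intact partner away from degradation, so a mutation can erase an effect that never involved cutting. One would then add a PAL-motif mutant and compare binding. Your signal consists of the hydrolysis products themselves, formed from purified proteins, and protective binding cannot generate those. The main alternative is a contaminating protease, which the ordinary comparison addresses.

Here is how I would proceed.

1. Purify wild type and both mutants by the same procedure, using separate resin to prevent carryover of active enzyme. Make a mock preparation from cells carrying empty vector.
2. Compare purity on a gel and behavior on size exclusion. The preparations should look alike, with no extra aggregation in the mutants.
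3. Set up reactions with equal enzyme and substrate concentrations, keeping detergent, pH and temperature constant. Include the mock preparation and a tube containing substrate alone.
4. Take a sample immediately and at several later times. Quench every sample in the same way and add a fixed amount of internal standard.
5. Divide each fragment's peak area by that of the standard, and fit the early, linear part of the time course. Subtract the substrate-only slope to obtain a relative rate.
6. Confirm the fragments' identities by tandem mass spectrometry, and repeat the comparison with independent purifications so that you can report uncertainty.

If wild type generates the fragments while both mutants and the mock stay at background, attribute the cleavage to your protease. If the controls generate them at a similar rate, improve the purification and repeat. State the conclusion for your detergent conditions, since cleavage in living cells is a separate question.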